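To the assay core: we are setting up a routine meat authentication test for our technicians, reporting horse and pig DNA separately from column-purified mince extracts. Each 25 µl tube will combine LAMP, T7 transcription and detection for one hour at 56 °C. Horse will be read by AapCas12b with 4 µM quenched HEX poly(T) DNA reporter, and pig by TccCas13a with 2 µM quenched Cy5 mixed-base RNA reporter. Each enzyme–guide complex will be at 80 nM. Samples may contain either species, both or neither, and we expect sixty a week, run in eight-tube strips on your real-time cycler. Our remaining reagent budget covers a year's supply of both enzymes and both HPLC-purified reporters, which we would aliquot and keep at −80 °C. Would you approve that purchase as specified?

We first need everything to work at 56 °C. Both Cas enzymes tolerate that temperature, and LAMP runs there, although below its usual optimum. Ordinary T7 polymerase would not, so we need a thermostable version. Column purification should remove most meat inhibitors, HEX and Cy5 separate well on a suitable cycler, and frozen aliquots should last a year. None of that argues against these enzymes or reporters.

The harder question is whether each color belongs to only one species. In a pig-only tube, activated TccCas13a meets both reporters, but its cleavage chemistry needs a ribose hydroxyl that poly(T) DNA lacks. We can expect HEX to stay dark.

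In a horse-only tube, LAMP can supply enough target to activate much of our 80 nM AapCas12b, which then spends the rest of the hour surrounded by 2 µM RNA reporter. Here we have less protection. Cas12 enzymes prefer single-stranded DNA, but their RuvC site does not strictly exclude RNA, and collateral RNA cleavage occurs within the family, although findings differ between labs on whether it gives false signals in a combined reaction. The DNA reporter will compete at first, but that protection fades as it is consumed, and a mixed-base RNA offers several kinds of bond to cut. We therefore risk a Cy5 rise that reads as pork in a horse-only sample. Blanks would not reveal it, and because mixtures are legitimate results, a technician would have no reason to question it.

We cannot tell from the specification whether that leak would be large enough to matter, and the duplex may well work. Still, I am confident that we should not commit the last of the budget yet. We should buy pilot quantities and run the complete reaction for the full hour on high-input horse-only extract, with and without AapCas12b, alongside the same extract spiked with the lowest pork level we must report. We release the year's order only if horse-only Cy5 stays clearly below that weakest true positive.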